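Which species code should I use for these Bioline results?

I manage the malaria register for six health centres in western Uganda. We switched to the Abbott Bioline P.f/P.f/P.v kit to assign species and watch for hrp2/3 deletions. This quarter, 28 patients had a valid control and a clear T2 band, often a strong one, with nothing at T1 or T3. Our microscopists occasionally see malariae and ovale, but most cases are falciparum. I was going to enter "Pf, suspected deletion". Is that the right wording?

Enter "malaria positive, species unresolved", and leave all 28 out of your falciparum and suspected deletion totals for now. They still belong in overall positivity.

The reason is that T2 can pick up pLDH from malariae and ovale. What you describe seems to be the ordinary appearance of both on this kit. Because most falciparum also triggers T1, even occasional infections with these species can make up most of your T2-only results. Strong bands do not tell you which species is present.

Have staff treat such patients straight away under national guidelines, with cover for falciparum, after taking a dried blood spot. Keep a separate register column for each band. Then get the species from an expert microscopist or PCR for all four parasites. Only PCR-confirmed falciparum warrants a deletion workup, while ovale patients should be called back for assessment for anti-relapse treatment. If you cannot confirm this quarter's cases, give two falciparum figures, one without them and one with them.

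Not every lab finds this behaviour and the data are sparse, so match your bands against PCR results to see what happens locally.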